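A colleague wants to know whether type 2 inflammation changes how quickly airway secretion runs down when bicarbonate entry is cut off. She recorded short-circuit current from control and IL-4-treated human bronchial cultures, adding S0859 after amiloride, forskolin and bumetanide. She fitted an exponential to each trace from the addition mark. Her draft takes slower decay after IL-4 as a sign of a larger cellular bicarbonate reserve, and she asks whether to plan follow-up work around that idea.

Hold the follow-up until you have recorded S0859 and vehicle responses under CFTRinh-172 in both culture conditions and refitted. S0859 causes a short-lived upward current that persists without CFTR activity. Its sensitivity to CaCCinh-A01 points to calcium-activated chloride channels, although the evidence is limited. IL-4 increases calcium-activated currents roughly tenfold, so a larger upward current could pass for slower rundown.

Use the blocked recordings to see when it ends in each condition, then fit I(t) = I∞ + A·exp(−t/τ) beyond that point, where I∞ is the plateau and A the amplitude. You can fit from the end of mixing with apical CaCCinh-A01 present, provided it eliminates the rise and leaves the forskolin response intact in both groups. Subtracting each group's baseline-corrected blocked trace is an approximate alternative, allowed only when that trace returns to baseline. S0859 can lower current without CFTR in some preparations, and that fall is real inhibition.

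Pursue the difference only if it withstands later fitting windows, remembering that τ also reflects drug access. If little decline remains to fit, compare plateau inhibition instead.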